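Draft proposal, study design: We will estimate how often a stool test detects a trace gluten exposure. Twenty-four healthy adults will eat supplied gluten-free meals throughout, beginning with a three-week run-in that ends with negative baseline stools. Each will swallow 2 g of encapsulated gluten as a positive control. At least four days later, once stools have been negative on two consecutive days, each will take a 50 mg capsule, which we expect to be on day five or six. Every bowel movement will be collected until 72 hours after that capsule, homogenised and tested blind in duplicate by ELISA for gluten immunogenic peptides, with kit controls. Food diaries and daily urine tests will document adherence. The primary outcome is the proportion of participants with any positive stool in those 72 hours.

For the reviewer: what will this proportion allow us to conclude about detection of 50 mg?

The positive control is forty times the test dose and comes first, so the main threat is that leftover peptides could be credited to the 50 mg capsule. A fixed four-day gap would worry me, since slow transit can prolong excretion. Does requiring two negative days solve that? It shows that the stools passed on those days were below the cutoff, but it cannot show what remains inside. The colon mixes and empties unevenly, so retained material could emerge after a clear interval, and just 2.5% of the first dose would equal the whole second one. The outcome is measured only about five to nine days after the 2 g capsule, and a single positive stool counts.

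The run-in, supplied meals and urine tests guard against dietary gluten, while homogenisation and duplicates improve the measurement of each specimen. None of them tells us which capsule a peptide came from.

The proportion will therefore describe positivity after both doses, and it risks overstating detection of 50 mg by an amount this design cannot measure. I recommend reversing the order. Give 50 mg straight after the negative baseline, complete the 72-hour collection, and then give 2 g. The positive control still does its job, and positives in the first window can reasonably be attributed to the trace dose.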